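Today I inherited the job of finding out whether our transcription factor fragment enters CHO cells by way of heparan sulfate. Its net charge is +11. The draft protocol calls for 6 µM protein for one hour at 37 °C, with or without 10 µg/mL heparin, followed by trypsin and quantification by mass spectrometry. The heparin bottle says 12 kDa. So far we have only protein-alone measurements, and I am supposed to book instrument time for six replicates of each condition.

Before booking anything, I should count binding sites. The draft assumes that heparin-bound protein stays outside. But long chains can collect excess protein into micrometre-sized aggregates, which cells seem to endocytose well. My blocker could raise uptake severalfold, and trypsin would not remove material already inside.

The chain concentration is 10 µg/mL divided by 12 kDa, or 0.83 µM. That makes R, protein per chain, about 7. Each chain's capacity, n, is roughly its charge magnitude over the protein's, so 55/11 = 5. Calorimetry would give me a better value.

R exceeds n, though not by much, and I cannot call the direction. Low doses can inhibit too, and labs get different results for reasons nobody has pinned down. What I need most is a dose series.

R equals n at about 14 µg/mL. A proper competition control starts at R of n/3 or lower, meaning about 43 µg/mL or more. I will pilot 0, 2, 5, 10, 15, 30, 60 and 120 µg/mL, locate any crossover, and only then choose replicate numbers.

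I will also run dynamic light scattering on protein alone and on the 5 and 120 µg/mL mixtures. I must not spin or filter the mixtures before dosing, since that would remove the particles in question.

If a dose enhances uptake, I will repeat it at 4 °C, where endocytosis stops and heparin should inhibit the remaining direct translocation. That needs its own cold protein-only control, because cooling alone may cost about half the signal. I will also try a fragment of about 20 sugar residues, expecting neither particles nor a boost.

I will attribute a rise to aggregate endocytosis only if it comes with particles, reverses in the cold and vanishes with short chains. Even then, the mechanism is inferred. It would not show better cytosolic delivery, since lysates include endosomes, or rule out heparan sulfate dependence, which I will test with heparinases.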